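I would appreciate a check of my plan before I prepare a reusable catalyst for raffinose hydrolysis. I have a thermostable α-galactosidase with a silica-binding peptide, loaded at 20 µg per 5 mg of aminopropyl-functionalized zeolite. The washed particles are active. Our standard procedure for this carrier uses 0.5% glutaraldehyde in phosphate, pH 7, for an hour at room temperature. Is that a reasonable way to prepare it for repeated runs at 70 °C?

Yes, go ahead with your standard procedure. Much stronger glutaraldehyde, around 10%, can be needed when a peptide-tagged enzyme is fixed briefly in the cold on bare zeolite. That surface has no amines, so retention depends wholly on a network between proteins, and weak treatment leaves much of the enzyme removable.

Your zeolite carries aminopropyl groups. Glutaraldehyde can join each enzyme directly to the surface, without needing another protein within reach. There is therefore no reason to begin at 10% and accept the added risk of clumping or inactivation.

1. Wash the loaded particles in 50 mM phosphate, pH 7. Avoid Tris and other amine buffers, which consume the reagent. Measure the starting activity and put some particles aside without fixative.
2. In a fume hood, make 1 mL of 0.5% glutaraldehyde. The stock required is 1,000 µL × 0.5 ÷ 25, so mix 20 µL of 25% stock with 980 µL of buffer.
3. Add 100 µL to each 5 mg pellet and rotate for your usual hour at room temperature.
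4. Remove the liquid and wash three times with 500 µL of buffer.
5. Confirm attachment on an aliquot using three five-minute incubations in 1 M betaine, pH 6, at room temperature, then assay the liquids and particles. Treat the unfixed sample alike. If it does not release enzyme from this modified surface, you need a different eluent for the check to be informative.
6. Follow both preparations through repeated raffinose reactions at 70 °C, expressing each rate relative to its first run.

If the fixed enzyme stays bound and remains sufficiently active, keep the recipe. Increase the treatment only if activity appears in its eluates. If total recovered activity falls substantially instead, suspect chemical damage or restricted substrate access, and try a shorter or weaker exposure.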